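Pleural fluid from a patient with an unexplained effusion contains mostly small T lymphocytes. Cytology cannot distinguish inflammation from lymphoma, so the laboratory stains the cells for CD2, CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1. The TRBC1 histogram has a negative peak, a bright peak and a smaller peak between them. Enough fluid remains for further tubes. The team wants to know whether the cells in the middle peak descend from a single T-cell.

Treat the middle peak as indeterminate, and measure TRBC1 and TRBC2 together in a population defined by other markers. Each step follows from how the signal arises.

1. Begin with the receptor. A developing αβ T-cell comes to use one of two β-chain constant regions, and its descendants inherit that choice. Reactive populations with many ancestors are mixtures, whereas a clone uses one isoform. Exclude γδ cells, whose receptors contain neither.

2. Consider what one antibody measures. Fluorescence reflects both receptor abundance and staining behaviour. Intermediate TRBC1 signal can come from a TRBC1 clone with little receptor, from a TRBC2 clone, or from an artefact among benign cells. The artefact is common, although its mechanism is unsettled. Since all three can look alike, stain both isoforms in the same tube and plot one against the other.

3. Make selection independent of the answer. Any narrow slice of a TRBC1 histogram looks uniform. Gate instead on a distinct pattern of CD2, CD3, CD4, CD5, CD7 or CD8, and acquire at least 200 events to limit counting noise.

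4. Establish what a mixture looks like. Background T-cells should resolve into two groups, usually with between one and two TRBC2 cells per TRBC1 cell.

5. Convert dominance into a ratio. Let R equal TRBC2-positive events divided by TRBC1-positive events. If restriction means over 85% of one isoform, R must exceed 85/15, about 5.7, or fall below 15/85, about 0.18. The 85% boundary is empirical, so check it on known reactive effusions.

6. Account for missing signal. The ratio needs detectable receptor, so repeat with cytoplasmic staining when surface CD3 or TRBC is faint or absent. If neither isoform appears, report aberrant loss.

7. Separate ancestry from behaviour. Restriction supports clonality, but small clones also occur without malignancy. Interpret it with population size, phenotype and clinical findings. Without TRBC2, leave the peak indeterminate and pursue Vβ or TCR gene rearrangement testing if warranted.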